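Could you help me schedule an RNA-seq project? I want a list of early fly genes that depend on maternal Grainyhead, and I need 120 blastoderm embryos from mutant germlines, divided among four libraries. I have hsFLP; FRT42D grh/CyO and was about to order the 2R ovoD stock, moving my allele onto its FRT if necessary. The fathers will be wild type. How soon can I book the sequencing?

Flies carrying grh over the common 2R ovoD chromosome die, so that order would leave you without mothers. The transgene probably disrupts grh, though this has not been mapped. Changing FRTs will not rescue them.

Order FRT42D ubi-GFP and cross those males to your virgins. Start with larval heat shocks at 37°C for one to two hours on two consecutive days. Collect straight-winged virgin daughters and mate them to your wild-type males. Heterozygous germlines put GFP into every egg, so the embryos you want are the nonfluorescent ones. Pick them by hand before lysis, using GFP and non-GFP stocks as references. Check that unshocked mothers lay essentially only fluorescent eggs.

Sorting will set your schedule, because nothing removes nonrecombinant germlines. Run a pilot to measure the GFP-negative fraction, f, and the fraction recovered at blastoderm, s. You must screen 120/(f × s) embryos, so book once you know that number.

If you later add grh/CyO, ftz-lacZ fathers, do not label libraries zygotic null merely because lacZ is missing. That reporter can go undetected without maternal grh.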